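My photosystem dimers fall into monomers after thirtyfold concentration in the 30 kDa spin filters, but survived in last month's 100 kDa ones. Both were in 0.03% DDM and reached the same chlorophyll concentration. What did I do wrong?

You most likely concentrated the detergent along with the protein. A 30 kDa membrane retains much of the DDM, whereas a 100 kDa one generally lets more through. A thirtyfold concentration could have taken you from 0.03% to roughly 0.5% DDM, or 0.9% with complete retention, which can strip the lipids that help hold the dimer together. Matching the chlorophyll concentration hides this, because the ratio of detergent to chlorophyll is what changed.

Go back to the 100 kDa filters, which will comfortably retain the dimers. Use the same product as last month, since detergent retention can differ between devices with the same cutoff. Spin at about 2,000 to 3,000 g at 4 °C in dim light, mixing gently every five to ten minutes to avoid a dense layer at the membrane. Even these filters can retain some DDM, so pool only the peak fractions and concentrate no further than you need. Topping up with DDM buffer and respinning in the 30 kDa filter will only add more detergent.

To confirm the cause, take unconcentrated dimers and incubate portions in 0.03%, 0.3% and 0.9% DDM for as long as the concentration and storage took. Compare them by blue native PAGE or SEC. More monomer with more DDM supports the diagnosis, although this test is harsher than your spin because the protein is more dilute. If they all survive, split one preparation between both filter types and check whether a longer spin or warming is responsible.

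If you need to avoid filters, bind the dimers to a small anion exchange column, wash with 0.03% DDM and step elute in a small volume, then desalt. This concentrates the protein without accumulating free micelles.

For the present batch, remove the excess detergent promptly and recover any surviving dimers by SEC or a sucrose gradient. I wouldn't count on the monomers reassembling once their lipids have gone, and I would check activity before using what you recover.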